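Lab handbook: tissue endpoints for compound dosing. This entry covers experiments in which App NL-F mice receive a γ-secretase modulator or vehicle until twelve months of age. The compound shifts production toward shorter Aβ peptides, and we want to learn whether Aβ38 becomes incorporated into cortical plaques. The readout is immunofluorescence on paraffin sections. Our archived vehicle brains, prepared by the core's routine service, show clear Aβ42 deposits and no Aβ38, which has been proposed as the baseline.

The routine choice, 4% paraformaldehyde (PFA) followed by formic acid retrieval, can leave Aβ38 smeared or undetectable in knock-in mice and make plaques look diffuse. Human plaques tolerate similar treatment, but here it could create a false baseline. Buffered formalin probably shares the flaw.

1. Prepare Bouin's fluid from saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. This choice matters most because it gives solid plaques and can reveal Aβ38 missed after PFA. Keep picric acid wet, since it is explosive when dry. Davidson's fluid is an alternative in NL-G-F mice but needs piloting in NL-F.
2. Perfuse with PBS and immediately immerse the brain for one day, starting with twenty tissue volumes at room temperature. Reserve separate tissue for nucleic acids, which acidic fixatives damage.
3. In a few animals per group, fix one hemisphere in PFA. Pairing separates the effect of fixative from differences between mice.
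4. Dehydrate and clear through 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, for one hour each. Embed and cut at about 6 µm.
5. Dewax and apply 98% formic acid for four minutes to expose epitopes. Citrate autoclaving is a poor substitute because it can barely reveal Aβ42 and leave the haze in place.
6. Stain for N-terminal Aβ and double-label Aβ38 and Aβ42. Aβ42 changes little with fixative, so alone it conceals the problem.
7. Compare edges and Aβ38 between paired hemispheres at identical imaging settings. The supporting evidence is qualitative and the mechanism unproven, so this check is necessary. Confirm dense cores with thioflavin S on adjacent sections without formic acid.
8. Judge the compound using Bouin's-fixed tissue from both groups. Report absent Aβ38 in the PFA archive as possibly artefactual, since it cannot establish that the peptide was missing.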